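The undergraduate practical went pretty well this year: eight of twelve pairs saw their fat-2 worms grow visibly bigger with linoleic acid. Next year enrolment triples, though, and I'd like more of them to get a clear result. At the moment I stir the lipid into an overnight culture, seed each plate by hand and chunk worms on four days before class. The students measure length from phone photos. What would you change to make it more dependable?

I'd replace chunking with synchronised larvae first. A chunk carries mixed ages and old food, so differences in age can easily hide the effect of the lipid. Bleach well-fed adults, hatch the eggs overnight in M9 and pipette about 50 L1s onto each plate. Start expanding fat-2 two or three weeks ahead, because it grows slowly and has small broods. If bleaching gives poor yields, a four-hour egg lay works, though it is laborious at that scale.

Next, put the lipid in the agar, so that one batch serves everyone. I'd start with 0.2 mM sodium linoleate from a fresh stock, added at about 55°C, with 0.1% Tergitol NP-40 in both supplemented and control plates. Seed from one OP50 culture with a repeating pipette and let the lawns dry for two days. Linoleate oxidises readily, so keep plates dark, refrigerate them if they must wait and use them within a week. If someone else pours your plates, keep your present method, but make one fresh master mix and swirl it often. If rescue is weak that way, try methyl linoleate alongside the acid at the same molar dose, since the ester may be taken up better.

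Run a pilot with 0.1, 0.2 and 0.3 mM, photographing after two, three and four days at 20°C. Choose the combination with the widest gap, before progeny confuse things. For 36 pairs, prepare about 45 sets, each with untreated fat-2, supplemented fat-2 and N2 as a size reference. A backup batch started a day later is cheap insurance.

For the measurements, use phone adapters on the eyepieces and have students photograph a stage micrometer or ruler at the same zoom. Chilling plates briefly on ice slows the worms. Ask each pair to trace 15 to 20 animals per coded plate with the segmented line tool in ImageJ, taking the first ones they see so that they don't favour the biggest.

Finally, pool the results in a class spreadsheet and keep your pilot photographs, so that a pair with a contaminated plate still has something to analyse.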